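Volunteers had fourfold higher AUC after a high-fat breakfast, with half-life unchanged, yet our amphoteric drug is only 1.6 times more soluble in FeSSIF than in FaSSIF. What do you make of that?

My best bet is that this is still a solubilisation effect, which your two media understate. An unchanged half-life points to higher bioavailability rather than slower clearance, and implies that fasted bioavailability is about 25% at most.

I would consider these explanations, in order:

- The pH difference may be masking the bile effect. Standard FaSSIF is pH 6.5 and FeSSIF is pH 5.0, so if your solubility minimum lies nearer 5, lost ionisation offsets the fivefold increase in bile salt.
- The drug may dissolve in fat and its digestion products, which original FeSSIF lacks. This is likelier with a logD above about 3. For a lipophilic zwitterion, fatty acids may also lower fasted solubility, making FaSSIF too generous, and move fed solubility either way with pH.
- Longer gastric residence may let more dissolve, while bile and lipid limit precipitation on entering the intestine. Equilibrium solubility captures neither.
- Food may reduce first-pass loss or efflux. Pursue this if clearance is high or the metabolite-to-parent AUC ratio falls with food.

Start by measuring solubility in both media and their bile-free buffers, each at pH 5.0 and 6.5, alongside FeSSIF-V2, which contains oleate and monoolein. If yours is a lipophilic zwitterion, also test both media with oleic acid and cholesterol (respectively 0.53 and 0.027 mg/mL fasted, 6.5 and 0.72 mg/mL fed). Use 37 °C and sample at 4 and 24 hours. Check the final pH and run XRPD on the residue, since ampholytes can shift the pH or change form. A much larger ratio at matched pH supports the first explanation, while an extra gain in V2 over its own blank buffer, or a wider ratio in the supplemented pair, supports the second. For modelling, fit each pair's micellar partitioning separately and check against fasted AUC.

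If neither appears, run the clinical formulation through a gastric-to-intestinal transfer test under fasted and fed conditions. Also divide the dose by fasted solubility: several litres fits solubility-limited absorption, whereas under about 250 mL points towards slow release or first-pass loss. If it remains unclear, an oral solution arm with an intravenous microtracer would help separate these.

If solubility or precipitation is responsible, an amorphous dispersion or lipid formulation should narrow the gap by raising fasted exposure. Meanwhile, standardise dosing relative to meals and check fed exposure against your safety margins.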